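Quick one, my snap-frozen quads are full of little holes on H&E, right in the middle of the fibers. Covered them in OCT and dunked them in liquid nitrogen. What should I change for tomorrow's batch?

Those holes are almost certainly ice crystal artifact. Liquid nitrogen forms an insulating gas layer, and thick OCT slows freezing further, so switch to chilled isopentane.

1. Blot the muscle dry, avoid saline, and trim it to about 5 mm thick.
2. Stand it on cork with a dab of OCT or tragacanth at the base only.
3. Cool isopentane in a metal cup in liquid nitrogen until white solid forms on the bottom.
4. Plunge for 15 to 20 seconds, then move it to dry ice with cold forceps and store at −80 °C. Don't let it warm up on the way to the cryostat.

You can often improve the existing blocks for H&E by thawing them briefly, blotting and refreezing this way. Try your least valuable one first.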